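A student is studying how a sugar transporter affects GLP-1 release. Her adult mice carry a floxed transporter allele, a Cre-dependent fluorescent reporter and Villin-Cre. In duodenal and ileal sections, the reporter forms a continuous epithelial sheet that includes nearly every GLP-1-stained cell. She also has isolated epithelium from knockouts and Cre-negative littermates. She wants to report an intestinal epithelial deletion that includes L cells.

**1. What would a hasty verdict of "possible stromal knockout" get wrong?**

It would borrow a problem from another driver. BAC proglucagon-Cre recombines in hormone-negative mesenchymal cells that appear in villus cores after birth. That line calls for GLP-1, vimentin and α-smooth muscle actin staining, with the lamina propria scored in its own right.

**2. Which fact decides whether she needs that workup?**

Her driver is Villin-Cre, whose intestinal activity is epithelial. Studying GLP-1 does not itself put Cre into the stroma. Hers is the kind of driver used to confirm that a phenotype comes from epithelium, so ordinary validation is appropriate.

**3. How should she finish?**

For each mouse and region, she divides reporter-positive GLP-1 cells by all GLP-1 cells to obtain coverage. She then checks allele recombination and loss of transporter expression in her isolated epithelium against the littermate controls. If these agree, she can report the deletion as planned. Her claim properly covers the whole epithelium, because enterocytes lose the gene as well.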